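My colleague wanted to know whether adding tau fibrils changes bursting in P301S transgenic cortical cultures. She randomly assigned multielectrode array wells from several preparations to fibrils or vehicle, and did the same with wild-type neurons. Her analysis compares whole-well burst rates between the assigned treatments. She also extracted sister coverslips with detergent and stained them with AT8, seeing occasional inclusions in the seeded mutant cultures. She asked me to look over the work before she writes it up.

I began by checking what decides membership of her control group. Extracted AT8 staining can mislead when it is used to pick supposedly unaffected neurons from inside a seeded culture. The detergent may remove early, seed-induced signal, and any impaired cells then counted as controls will shrink the measured difference.

Her groups are defined by what was added to each well. The vehicle wells never received fibrils, so they cannot conceal seed-induced pathology. Neurons in seeded wells belong to the treated group whether or not they would stain. The sister coverslips simply confirm that insoluble aggregates formed, a job for which extraction is well suited.

I told her to go ahead with the planned analysis, accounting for culture preparation and testing whether the treatment effect differs between genotypes. She has no need to restain or classify individual cells. Laboratories disagree about whether seeding alters network activity, so she should check that her result holds across her preparations. Her conclusion will describe the effect of seeding on the whole culture, which is the question she asked.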